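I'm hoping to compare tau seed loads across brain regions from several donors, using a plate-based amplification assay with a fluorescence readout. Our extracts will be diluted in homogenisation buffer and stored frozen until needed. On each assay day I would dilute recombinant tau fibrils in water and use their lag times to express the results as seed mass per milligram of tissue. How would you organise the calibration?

First make the standards resemble the extracts, because your plan would count any effect of fluid or storage as a difference in seed mass. Alpha-synuclein shows why this deserves attention. Its recombinant fibrils, in one RT-QuIC format at any rate, seed faster after freezing in water, especially at low doses, yet show no clear change in cerebrospinal fluid. That fluid can itself promote or inhibit seeding. You will need to find out whether tau in brain extract has comparable problems.

1. Prepare standards in seed-negative brain extract at your samples' tissue dilution, and give both the same freezes and thaws.
2. Add one low fibril dose to negative extracts from several donors and to buffer alone. Record until the slowest responds. The spread shows how much the background alone can move an estimate.
3. Before using any unfrozen standards, test fresh and once-frozen portions of a weak and a strong standard, otherwise treated identically, in triplicate beside unseeded wells. Agreement would apply to your recombinant fibrils and would not establish the stability of brain-derived seeds.

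Use the matched extract curve for your regional comparison, and express the loads as approximate recombinant fibril equivalents.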